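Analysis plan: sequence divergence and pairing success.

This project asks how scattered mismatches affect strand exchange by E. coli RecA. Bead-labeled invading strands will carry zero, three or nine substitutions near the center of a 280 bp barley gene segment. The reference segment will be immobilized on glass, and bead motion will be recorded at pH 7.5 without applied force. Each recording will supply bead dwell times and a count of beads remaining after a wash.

All comparisons will use a gel-purified target whose 280-nucleotide anchored strand extends 35 nucleotides beyond each end of a 210-nucleotide outgoing strand. Both extensions will be complementary to every invader. A fully duplex target would leave even the perfect match near background, concealing any mismatch effect.

The outcome will be wash-resistant tethers per encounter outlasting free diffusion. We anticipate roughly 10–20% for the perfect match. Because that expectation rests on limited evidence, a pilot must first show clear separation from RecA-free controls. Conclusions will apply only to targets with single-stranded ends.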